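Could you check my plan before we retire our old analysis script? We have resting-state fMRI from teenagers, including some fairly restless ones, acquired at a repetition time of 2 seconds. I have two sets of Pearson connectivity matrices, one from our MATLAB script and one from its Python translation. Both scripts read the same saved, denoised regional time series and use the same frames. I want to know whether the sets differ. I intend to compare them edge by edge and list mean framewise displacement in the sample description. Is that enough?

Both scripts read the same time series and frames, so each pair of matrices contains exactly the same head motion. Your plan is enough.

Mean displacement becomes an inadequate control when you compare different people or different scans. Equal averages can then conceal differences in jerks, slow fluctuations and temporal persistence, and you would adjust for principal components of such features and test what remained. In your comparison, every jerk enters both sides through the same formula, so it cannot make two correct implementations disagree.

Proceed as follows.

1. Confirm that region order matches and that both outputs use the same scale, either raw correlations or Fisher z values.
2. Choose a numerical tolerance suited to the precision of the stored files.
3. Subtract the matrices for each teenager and find the largest absolute off-diagonal difference.
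4. Trace anything above tolerance to the code, starting with indexing and missing values.

Keep mean displacement as a description of the sample, with no motion covariates. If the matrices agree within tolerance, you can switch scripts.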